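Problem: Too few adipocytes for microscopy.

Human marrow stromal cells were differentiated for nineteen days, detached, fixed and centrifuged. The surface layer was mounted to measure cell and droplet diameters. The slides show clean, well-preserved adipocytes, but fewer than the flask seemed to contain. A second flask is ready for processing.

Most people would scale up and skim again, but first find out where the cells go. Human marrow cultures can yield floating adipocytes, yet whether all of them rise is unestablished. Six-day OP9 adipocytes can pellet even above 35 µm, and why cultures differ is unknown. Reserve an unspun sample, spin the remainder and retain every fraction. Count and size nucleated, lipid-rich cells in each against that sample. Collect and wash whatever floats. If adipocytes remain in the pellet, or you need set diameters, separate them gently by size.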